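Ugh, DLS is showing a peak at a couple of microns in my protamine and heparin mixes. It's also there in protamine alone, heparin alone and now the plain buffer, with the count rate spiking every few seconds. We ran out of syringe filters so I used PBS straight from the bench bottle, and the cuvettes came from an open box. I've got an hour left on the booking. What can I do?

That's almost certainly dust or other particles from the PBS or cuvettes, since the buffer alone shows it. You can spin instead of filtering.

1. Get unopened sterile PBS if there's some nearby, as bench bottles can grow things. Spin several tubes at full microfuge speed for 10 minutes, along with your separate protamine and heparin stocks.
2. Meanwhile, find sealed cuvettes or rinse yours five times with ultrapure water straight from the dispenser, then cap them. Ask next door for a 0.22 µm filter too.
3. Run ultrapure water, then the spun PBS, taken from the top half of the tube. Spikes in water point to the cuvette, and spikes only in PBS point to the buffer. A clean blank has a low, steady count rate and often no usable size fit.
4. Reuse the cuvette that passes. Check each stock, then remake and measure your most important mixes, rinsing between them. Don't spin or filter the mixes, because you'd remove the complexes.

Protamine and heparin can form real micron-sized aggregates near charge balance, so take the peak seriously if it survives only in the mixes. If the PBS still spikes with 25 minutes left, make the mixes in ultrapure water for a preliminary look and rebook, since sizes will differ without salt.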